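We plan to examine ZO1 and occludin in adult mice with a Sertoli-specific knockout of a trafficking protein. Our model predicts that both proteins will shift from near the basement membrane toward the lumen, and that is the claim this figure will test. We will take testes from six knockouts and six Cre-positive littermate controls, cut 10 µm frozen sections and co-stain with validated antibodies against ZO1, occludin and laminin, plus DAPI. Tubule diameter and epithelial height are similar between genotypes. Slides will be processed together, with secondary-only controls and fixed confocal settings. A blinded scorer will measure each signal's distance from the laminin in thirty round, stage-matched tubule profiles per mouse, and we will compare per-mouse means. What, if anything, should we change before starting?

Your claim concerns position, and distance from laminin measures that directly, provided the epithelium is built on the same scale in both groups. A shrunken tubule could make an unmoved junction look closer to the lumen, but your diameters and epithelial heights are similar. Round profiles limit distortion from oblique cuts, so I see no need to rescale the distances.

The junctions normally remodel as spermatocytes cross the barrier, and ZO1 can also appear near elongating spermatids. An unequal mix of stages could therefore imitate your prediction, but stage matching deals with that. Cre-positive littermates cover effects of the recombinase, and comparing six means with six means correctly treats the mouse as the unit.

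The ruler also depends on a landmark that the knockout leaves in place. A trafficking defect could alter laminin secretion by Sertoli cells, but peritubular cells contribute too, and you only need a traceable boundary. Ten-micrometre frozen sections are fine with confocal imaging, since a meaningful move toward the lumen should span several micrometres. Validated antibodies, shared processing and fixed settings make a staining artefact that follows genotype unlikely.

What about simple loss of basal protein? That could raise the average distance by giving background or existing apical signal more weight. Your secondary-only controls help define background, though, and fixed settings let you see in the same images whether signal has actually appeared farther in. A barrier tracer would address leakiness, which this figure does not claim, so I would not add one.

I would start as planned. Just write down the scoring rule beforehand, using the intensity-weighted distance of all signal above background within the epithelium, so that the scorer never has to choose which band counts. I am confident that this is a fair test of the predicted shift, although a subtle one could escape six mice per group, and a positive result would show where the proteins sit without establishing how they got there.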